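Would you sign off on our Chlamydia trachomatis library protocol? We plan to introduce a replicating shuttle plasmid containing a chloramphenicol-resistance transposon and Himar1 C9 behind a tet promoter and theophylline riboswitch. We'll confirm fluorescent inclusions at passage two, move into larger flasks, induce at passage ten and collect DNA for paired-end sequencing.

Between your confirmation and your induction lie eight passages in which you assume that a blocked activity is absent. Blocks usually leave something behind. Cell biologists meet this with LDN-193189, a receptor inhibitor that silences the SMAD1/5 response to one growth factor yet lets part of the response to another through.

For you, the surviving activity would be hyperactive transposase, and its damage would accumulate with each division. Even with both controls, C9 transformants of Chlamydia can disappear within roughly four to six passages, probably from untimely excision and insertion. Passage two could reassure you about a culture that will be gone by passage ten.

I wouldn't run it yet. You want as much activity as the host can bear for the entire production period, which in Chlamydia means starting with E137K. Restore glutamine 131 and retain both the promoter and the riboswitch. Grow the new line alongside empty vector, under selection, for ten passages or more. If it dwindles while transposon-only and transposase-only controls thrive, step down to Q131R alone or the wild-type enzyme.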